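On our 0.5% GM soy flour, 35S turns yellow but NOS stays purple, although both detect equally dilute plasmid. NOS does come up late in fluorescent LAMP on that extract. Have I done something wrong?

Probably not. Your late fluorescent signal suggests that NOS amplifies too slowly from this extract to change the colour before you stop. At 0.5% GM, 100 ng of soy DNA holds only about 400 target copies, and equal detection limits on clean plasmid don't guarantee equal speed or yield in flour DNA.

I'd run NOS for another 15 to 30 minutes, alongside non-GM soy and water controls to catch late background. Heat the DNA at 95 °C for five minutes and chill it first, which helps primers reach genomic targets. Include loop primers at 0.4 to 0.8 µM, and compare 61, 63 and 65 °C if it remains slow.

In the same run, try about 25, 100 and 200 ng of DNA. Improvement with more points to low copy number, while improvement with less suggests inhibitors or buffer carryover. In that case, clean up the extract and elute in water, since Tris resists the pH change.

Check that the late fluorescent product melts at the same temperature as your NOS control and is absent from non-GM soy. If so, the detection is credible, and you can use fluorescence or qPCR for NOS should the colour remain unreliable.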